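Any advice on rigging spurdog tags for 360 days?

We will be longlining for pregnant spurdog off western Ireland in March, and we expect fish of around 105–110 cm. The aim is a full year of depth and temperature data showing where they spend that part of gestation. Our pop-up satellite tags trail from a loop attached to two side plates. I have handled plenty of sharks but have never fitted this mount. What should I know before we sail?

Put the front wire through the cartilage at the base of the first dorsal spine. You may be tempted to leave that area alone and mount everything near the fin's rear edge. However, wires held only by the thin muscle there can gradually cut their way out, presumably as the tag tugs on them. Losses tend to come some six to seven months in, so your records could stop around September or October.

Before sailing, open up a dead spurdog of about the same length. Trace the spine down to its cartilaginous base and work out a line that clears the backbone. I cannot give you a depth in millimetres because none has been established.

Make the plates from plastic, about 45 × 10 × 2 mm, and put 3 mm silicone pads under them. You also need hollow needles, 0.8 mm stainless steel wire and a 1 mm braided nylon harness. Then do the following with each shark.

1. Find the spine on the leading edge of the first dorsal fin. Lay a plate below the fin on either side, lining up the front holes with the spine's base.
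2. Send the first needle across the body through the cartilage, right where the spine starts. Stiffer going than in muscle is normal. Stay off the hard spine itself and the vertebral column underneath.
3. Send the second through the muscle below the fin, keeping it parallel and one hole spacing behind.
4. Pull the wires through and fix both plates.
5. Adjust the loop until the tag clears the fin, without surplus line that could tangle.

Keep track of why any deployment finishes early, and go after the tags if you can. One that pops up ahead of schedule with the entire mount attached has probably pulled through the tissue. On recaptures, see whether the wires have moved.

Those checks matter because the evidence is slim and does not fully separate placement from shark size or location. It also says nothing about smaller fish or deployments over a year.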